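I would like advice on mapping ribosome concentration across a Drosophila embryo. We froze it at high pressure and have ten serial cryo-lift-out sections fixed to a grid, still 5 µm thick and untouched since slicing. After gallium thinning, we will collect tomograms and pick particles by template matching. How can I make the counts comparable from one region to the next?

Put a thin platinum cap on the section tops, polish the leading faces through it, and coat those faces before thinning. Particle detection depends on local thickness, so milling streaks can masquerade as concentration differences. Omitting the cap leaves that risk however softly you polish, most likely because the naked top imprints grooves that disrupt the later coating.

Begin with about 20 seconds of organometallic platinum, with the grid at right angles to the injector. Next, with the grid at right angles to the beam, apply a cleaning cross-section at 30 kV and 1 nA, about 4 µm deep. Deposit for another 60 seconds or so at the 10° milling angle. Work down through lower currents to 150–200 nm, ending at 50 pA.

Experience with this sequence is qualitative and differs between labs, so image a pilot section first. You want gapless platinum along the front and little streaking. For the map itself, measure each tomogram's thickness, express counts per usable volume, and check that they do not follow any remaining stripes.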